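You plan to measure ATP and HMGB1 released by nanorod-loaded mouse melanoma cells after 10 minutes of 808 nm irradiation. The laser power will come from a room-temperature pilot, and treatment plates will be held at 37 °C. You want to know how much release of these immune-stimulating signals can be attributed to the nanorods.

First rule out injury from the beam, since damaged cells can release both signals without nanorods. Certain mouse melanoma cultures lose viability at 37 °C under powers they withstand at room temperature, even when bench warming is only around 2 °C. Replace the pilot with a power series on particle-free cells in the actual heated holder. Give the full 10 minutes, then score viability at 24 hours against equally warmed, unexposed wells. Treat below the power where viability first slips, and assay laser-only supernatant with every batch.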